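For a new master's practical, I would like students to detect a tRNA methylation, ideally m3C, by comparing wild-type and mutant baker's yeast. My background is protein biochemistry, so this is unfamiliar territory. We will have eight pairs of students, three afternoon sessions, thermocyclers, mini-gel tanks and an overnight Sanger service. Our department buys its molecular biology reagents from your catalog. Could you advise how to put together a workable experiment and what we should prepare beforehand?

I'd compare wild-type and trm140 deletion yeast by RT-PCR and Sanger sequencing. Trm140 makes m3C at position 32 of threonine and some serine tRNAs. Reverse transcriptase misreads it, so wild type should show mixed peaks where the mutant gives a clean C.

1. Beforehand, obtain the deletion and its matched parent, for example from Euroscarf. Extract RNA from log-phase cultures with hot acid phenol or a kit that retains small RNAs, treat with DNase and freeze aliquots. You also need a reverse transcriptase, hot-start Taq, dNTPs, PCR cleanup reagents and a small-fragment ladder. I'd start with ProtoScript II, a routine cDNA enzyme that reads through m3C and often miscopies it, mainly giving T in place of C.

2. Design primers against the ends of tRNA-Thr(AGU), using GtRNAdb and leaving position 32 uncovered. Sanger reads start poorly, so add 5′ tails that place the site at least 60 to 80 bases from the sequencing primer.

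3. Run everything yourself a month ahead, since read-through on this yeast tRNA needs checking. The main risk is that the enzyme stops at m3C, making wild type look unmodified. If so, try longer incubation (an extra 16 hours at 35 °C) or another enzyme, such as Induro or TGIRT. Save successful cDNA, products and traces as backups.

4. In session one, each pair reverse transcribes about 500 ng of RNA per strain. Heat RNA and primer at 80 °C for two minutes, anneal, then extend for an hour or more at 42 °C with ProtoScript II in its supplied buffer, 1 mM dNTPs and 10 mM DTT. Include no-RT controls, because genomic DNA also gives a clean C.

5. In session two, run 25 to 30 PCR cycles with a water control, check on 3% agarose, clean up and submit. Sequencing both directions takes 32 reads for the class.

6. In session three, students compare traces and pool their non-C peak fractions, which reflect methylation without equaling percent modification. Inosine at position 34 reads as G in both strains, providing a handy landmark.

If the mixed peak stays weak, fluorescent primer extension can detect the stop instead, using AMV enzyme or lower dNTPs, although it requires denaturing polyacrylamide gels and a suitable imager.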